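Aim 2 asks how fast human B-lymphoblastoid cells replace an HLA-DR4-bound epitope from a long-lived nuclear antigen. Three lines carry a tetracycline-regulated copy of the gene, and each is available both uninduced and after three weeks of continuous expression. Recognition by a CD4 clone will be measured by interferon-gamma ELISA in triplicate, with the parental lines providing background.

Class II recognition can be abolished by prolonged cold acid treatment in lymphoblastoid cells that then live to present again. We will therefore follow recovery in the continuously expressing cultures, avoiding the days of lag that fresh induction can introduce. Cells will receive 0.131 M citric acid with 0.066 M Na2HPO4 (pH 3.1, on ice, 20 minutes), be neutralised and washed, and return to culture. Aliquots fixed from 0 to 96 hours will yield (stripped − parental)/(unstripped − parental). Because prior validation is narrow, only curves starting near zero in viable cultures will be interpreted.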